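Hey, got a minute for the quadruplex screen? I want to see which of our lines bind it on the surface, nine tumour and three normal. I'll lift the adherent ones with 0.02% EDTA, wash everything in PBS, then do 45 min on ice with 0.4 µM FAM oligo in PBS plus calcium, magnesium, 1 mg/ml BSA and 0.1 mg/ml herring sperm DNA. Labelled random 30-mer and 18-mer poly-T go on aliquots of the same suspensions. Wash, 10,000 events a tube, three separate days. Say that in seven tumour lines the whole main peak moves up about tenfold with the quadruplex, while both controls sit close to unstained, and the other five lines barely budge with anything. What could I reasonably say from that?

That reads as selective surface binding to seven of your nine tumour lines. Ice largely stops endocytosis, and the carrier DNA and two flat controls argue against general stickiness to DNA or FAM.

What could undo it is dead cells soaking up labelled oligo, especially after lifting. But they'd usually give you a bright tail or a separate population. To move the whole peak tenfold, most of the cells would have to be leaky, and then the random 30-mer and poly-T would get in too, since they're going on the same suspensions. With both near unstained, leakiness doesn't explain your shift.

So the straightforward reading holds. You can say that, under these conditions, the quadruplex oligo binds the surface of seven of nine tumour lines in preference to control DNA, with little or no binding to the other two or to the three normal lines tested. Report each line's median fluorescence relative to the random 30-mer, with the spread across your three days.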